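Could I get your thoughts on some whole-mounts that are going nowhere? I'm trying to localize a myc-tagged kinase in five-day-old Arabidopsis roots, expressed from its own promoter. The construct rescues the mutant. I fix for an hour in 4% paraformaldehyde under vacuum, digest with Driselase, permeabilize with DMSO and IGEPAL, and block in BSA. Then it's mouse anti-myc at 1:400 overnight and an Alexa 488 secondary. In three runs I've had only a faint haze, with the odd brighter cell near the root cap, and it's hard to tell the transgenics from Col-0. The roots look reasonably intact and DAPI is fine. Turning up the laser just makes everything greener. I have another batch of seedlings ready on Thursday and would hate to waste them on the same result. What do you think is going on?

My best bet is that the kinase is too scarce to show above root autofluorescence, since rescue can take very little protein. Poor antibody penetration comes next (DAPI enters where antibodies can't), then a failing antibody or masked tag.

Before Thursday, run an anti-myc western on transgenic and Col-0 roots to confirm that the tag is detectable. Then split the seedlings, including Col-0 in each condition:

- Give most of them tyramide amplification. Quench peroxidases with 1% hydrogen peroxide for 30 minutes before blocking, keep your primary at 1:400, and follow with an HRP secondary and 5 to 10 minutes of Alexa 647 tyramide. Roots fluoresce much less in far red.
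- Stain a few with mouse anti-tubulin using your current protocol. This is the quickest diagnostic, because good microtubules clear both penetration and your secondary. If only outer cells label, try fresh 2% Driselase for 30, 45 and 60 minutes at 37°C.
- Fix a few for just 30 minutes to test for masking.

If you can, borrow a myc line known to stain. If that fails while tubulin works, change the anti-myc clone.

Set the laser so Col-0 is barely visible, and disregard those root cap cells, which often label nonspecifically. If amplification still shows nothing, I'd move to a multicopy myc tag or a bright fluorescent fusion.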